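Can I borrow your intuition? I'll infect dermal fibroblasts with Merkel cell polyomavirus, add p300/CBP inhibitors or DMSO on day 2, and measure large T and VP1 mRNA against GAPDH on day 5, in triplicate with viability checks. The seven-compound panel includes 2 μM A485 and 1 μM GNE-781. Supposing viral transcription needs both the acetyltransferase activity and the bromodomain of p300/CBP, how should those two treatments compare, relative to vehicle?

Your readout is viral template relative to GAPDH, so I would first consider what else could move that ratio. Viral DNA carried into the RNA preparation can amplify, particularly with VP1 primers, and mask a decrease. It would have to rival the cDNA to matter, which routine DNase treatment and a no-reverse-transcriptase control should exclude.

Inhibiting p300/CBP also affects host transcription and proliferation. However, a fall in GAPDH would shrink the apparent inhibition, and a shift big enough to hide a strong effect should show in raw Ct values at equal RNA input. Slower cycling could reduce viral genome numbers without hurting viability, lowering viral RNA even without direct promoter dependence. That limits mechanistic claims, but pushes in the direction you would predict anyway.

On your supposition, both treatments should lower large T and VP1 mRNA clearly below DMSO. A485 blocks the acetyltransferase and GNE-781 blocks the bromodomain, both doses are well above their usual cellular potencies, and three days allows existing transcripts to turn over. If each function is required, the uninhibited one cannot compensate. The decreases needn't be equal, and A485 may well be stronger because it suppresses acetylation more broadly, but your hypothesis doesn't fix their order.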